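A biochemist would naturally assume that overnight dialysis in the cold leaves a protein unharmed. However, concentrated oxygen-bound haemoglobin can emerge unable to bind a real partner, probably because it generates reactive oxygen that damages its surface. Including a reducing agent from the start protects it.

A drug analyst may likewise trust a plasma extract because nearly all of the drug's radioactive label is recovered. Yet a fragile metabolite can vanish during lengthy preparation, probably by becoming another labelled metabolite. In both cases, handling gives the sample time to become something else.

**Exercise**

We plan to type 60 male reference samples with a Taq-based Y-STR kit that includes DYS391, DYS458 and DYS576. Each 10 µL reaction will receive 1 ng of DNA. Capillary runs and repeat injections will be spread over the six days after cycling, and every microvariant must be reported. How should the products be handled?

**Solution**

Days separate preparation from measurement, and the reactive ingredients remain together throughout. Under those conditions the starting form tends to be undercounted and its successor overcounted.

Our six days correspond to the dialysis, and the A-tailed allele to the fragile metabolite. What it becomes is a particular fact about Taq products: they can acquire a second untemplated base, probably from residual enzyme. At susceptible loci, expect this N+1 peak to reach a fifth to a third of the true peak's height within six days at 4°C. At room temperature it can replace that peak entirely and pass for a clean microvariant.

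A-tailing therefore cannot be treated as an endpoint. Run a reference aliquot immediately. Straight after cycling, freeze the remainder at −20°C, add three volumes of formamide, or add EDTA to about 3 mM, since 1 mM is insufficient. Use only enough Taq and final extension to remove the untailed peak, because both promote N+1. Kits differ in susceptibility, so check any apparent microvariant against its fresh trace before reporting it.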